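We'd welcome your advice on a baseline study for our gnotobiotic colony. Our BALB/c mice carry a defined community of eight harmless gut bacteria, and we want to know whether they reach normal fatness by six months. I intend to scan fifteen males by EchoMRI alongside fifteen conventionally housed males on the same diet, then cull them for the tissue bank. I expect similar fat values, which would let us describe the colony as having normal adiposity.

With only eight bacterial strains, your mice may well have enlarged caeca, so similar scan values might not mean similar fatness. The warning comes from young adult germ-free C57BL/6J males on chow. Their EchoMRI fat values lose as little as a twentieth or as much as half once the animal is dead and the caecum is out. Most likely the machine treats some of the contents as fat, though death, dissection or fat lost with the organ could also matter. Your animals are different, so treat this as something to check.

Since you are culling anyway, build the study around weighed fat depots.

First, agree exactly where the interscapular brown, inguinal white and visceral white depots begin and end, and give every mouse a code. Do your live scans as intended.

Next, set up two benches. At one, somebody weighs the mouse and then removes and weighs the caecum with its contents. At the other, somebody who has seen neither the caecum nor the group list dissects and weighs the depots. Take most care over this separation, because trimming fat involves judgement and a big caecum announces the group.

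Then compare the colonies depot by depot, in grams. If one has larger mice, begin with depot mass = intercept + colony effect + slope × size. For size, use body weight without the caecum.

Finally, graph each mouse's scanned fat against its depot total, coloured by colony. If the defined-community mice sit higher or are more dispersed for the same total, suspect caecal interference. Don't try to repair the values by scanning the carcasses, as removing the caecum by dissection raises fat readings in conventional mice, for reasons that aren't known.

Depots won't give you whole-body fat, and they aren't established as more accurate, but gut contents cannot add to them. Base your description of the colony on those weights, and call them an index of adiposity.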